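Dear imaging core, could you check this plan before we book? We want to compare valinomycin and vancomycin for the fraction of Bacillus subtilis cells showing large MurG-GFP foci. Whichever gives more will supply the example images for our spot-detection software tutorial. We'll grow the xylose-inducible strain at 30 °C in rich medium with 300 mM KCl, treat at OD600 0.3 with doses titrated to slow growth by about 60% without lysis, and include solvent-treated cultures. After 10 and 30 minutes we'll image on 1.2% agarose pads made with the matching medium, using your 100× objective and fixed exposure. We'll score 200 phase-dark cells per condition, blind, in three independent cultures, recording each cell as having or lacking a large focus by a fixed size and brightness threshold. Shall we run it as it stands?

Valinomycin is the treatment most dependent on the medium. It carries potassium, so it depolarizes cells effectively only when external potassium is high. The 300 mM KCl provides that, and matching pads preserve it during imaging. The salt could itself alter growth or MurG localization, but both drugs and the solvent controls share it, and the doses are titrated to a comparable effect on growth.

Mounting could also produce foci, since B. subtilis loses membrane potential when starved of oxygen under a coverslip. Likewise, xylose-driven expression of a GFP fusion could produce clusters without any drug. Either would show up in the solvent-treated cultures, and neither gives a particular reason to expect the ranking to reverse. Drug could diffuse into the pad, but ordinary prompt imaging leaves little time for recovery. Lysing cells are a further source of bright blobs, which the nonlytic doses and restriction to phase-dark cells largely exclude.

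A fixed size and brightness threshold might favour one drug if the treatments changed overall fluorescence or produced different kinds of focus. That would matter for a claim about mechanism. Here the aim is to find images containing large, bright spots for software to detect, so the threshold measures exactly the useful property, whatever its biological cause. The two time points allow for a faster membrane response and a slower cell wall response.

Blind scoring of 200 cells per condition in three independent cultures is ample to reveal a difference large enough to matter for a tutorial. If the drugs are too close to separate, either can supply the examples, so a mistaken ranking would cost almost nothing.

The plan suits its purpose, with high confidence, and can be booked and run as it stands.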